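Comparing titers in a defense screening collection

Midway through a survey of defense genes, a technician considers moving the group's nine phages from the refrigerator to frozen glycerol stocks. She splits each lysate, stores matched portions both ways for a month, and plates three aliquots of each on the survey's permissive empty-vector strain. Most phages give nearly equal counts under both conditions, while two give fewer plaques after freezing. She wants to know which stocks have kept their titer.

Divide each frozen titer by the matching refrigerated titer, and take that ratio at face value. Obtain each titer from a countable plate as plaques / (milliliters plated × dilution fraction), correcting for any volume added with the glycerol. Summarize the log10 ratios with a mean and confidence interval, and compare them with a tolerance chosen beforehand, such as a twofold loss.

A similar ratio can understate an effect when one of the lawns carries a defense gene. Such a gene may lower the yield of every infection cycle without preventing plaques, which is why the survey's gene-phage pairs also need replication measurements in liquid. These storage samples, however, were all counted on the empty-vector strain. Freezing acted once, before plating, and the survivors multiply in identical, undefended cells.

Plaque counts thus answer the technician's question directly, and no liquid assay is needed. She can freeze the phages whose intervals fall within the tolerance, retiter any borderline stocks, and keep those with clear losses refrigerated.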